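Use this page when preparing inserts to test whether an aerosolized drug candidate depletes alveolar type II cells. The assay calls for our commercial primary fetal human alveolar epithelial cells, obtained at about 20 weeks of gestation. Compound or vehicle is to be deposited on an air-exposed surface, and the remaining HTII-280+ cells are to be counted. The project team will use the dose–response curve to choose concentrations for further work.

1. Plate 50,000–60,000 cells/cm² on growth factor-reduced Matrigel. Always use alveolar epithelial cell medium with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide, because unsupplemented cells become spindle-shaped after about five days under liquid.

2. Do not lift when the sheet closes, at about day 3. Type II cells build up after this point and reach higher numbers submerged than in air. Lifting now probably lowers the starting count, which would make drug-induced loss harder to measure.

3. Leave both compartments filled for 7–14 days, using 14 for this assay. This is the step that matters most, since it brings HTII-280+ cells to roughly a tenth of the total. Never go longer, because their numbers fall after peaking near day 14.

4. Withdraw the apical medium on day 14 and allow 7–14 days in air. The population holds through this period, while junctions take on a more developed appearance and cellular surfactant lipid increases.

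5. Dose between days 21 and 28, finishing within that window. Count positive cells per area and per total nuclei against vehicle inserts lifted on the same day.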